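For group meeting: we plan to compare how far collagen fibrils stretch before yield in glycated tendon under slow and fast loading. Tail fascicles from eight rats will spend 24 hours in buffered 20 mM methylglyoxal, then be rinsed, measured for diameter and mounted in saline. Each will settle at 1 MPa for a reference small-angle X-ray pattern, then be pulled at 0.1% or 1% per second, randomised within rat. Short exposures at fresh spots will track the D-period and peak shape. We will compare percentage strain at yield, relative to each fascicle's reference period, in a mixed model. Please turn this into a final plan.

The reference state looks sound. With a fascicle modulus approaching 1 GPa, 1 MPa stretches the fibrils by something like 0.1%, against a likely yield strain of a few percent. That offset is small and is applied before either rate begins. Even a 10% diameter error changes the preload by only about 20%, or a few hundredths of a percentage point in strain. Any shift in resting D-period from glycation is absorbed by using each fascicle's own reference.

Can we catch yield in the fast pull? If it comes at roughly 4 to 8% tissue strain, we have four to eight seconds. Fibrils might take up half of the applied strain, so five patterns a second would space our readings about 0.1% apart in fibril strain, with interpolation doing better. That should be well within reach of short synchrotron exposures. A 1% stretch moves the 67 nm period by 0.67 nm, which peak fitting should resolve easily. Uneven yielding could make the mean period misleading, but we are already following peak shape and would see the broadening.

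Forty spots at 0.2 mm spacing need only 8 mm of fascicle, so accumulated beam damage seems unlikely. The slow pull lasts about a minute in saline, leaving no real opportunity for drying or further chemistry after a 24-hour incubation. It does allow more relaxation and sliding, but that is part of the rate effect we want to measure. Methylglyoxal should diffuse through a fascicle in minutes, and differences between animals are handled by randomising within rat. Untreated controls would matter only if we claimed that glycation caused the rate dependence.

We will go ahead as written: glycate, rinse, measure and mount the fascicles, take the reference at 1 MPa, and pull at the randomised rate while exposing fresh spots. We will compare fibril strain at yield with rate as a fixed effect and rat as a random effect.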